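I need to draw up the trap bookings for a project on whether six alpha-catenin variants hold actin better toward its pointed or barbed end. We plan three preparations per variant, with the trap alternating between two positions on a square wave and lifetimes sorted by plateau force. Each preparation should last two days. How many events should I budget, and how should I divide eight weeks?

The event count depends on what the events measure. All of ours would follow a near-instant rise in tension, and sorting by plateau throws that part away. If the rise influences how a bond fails, every replicate inherits the same influence. The error bars shrink while the bias stays.

Here, I could spend eight weeks ranking variants by their response to a square wave and call it directional grip. An isolated dynein stalk and binding domain gains a forward bias under jumps that disappears with slow loading. The spike is only a suspected cause, and catenin may be unaffected or err differently, but I can't size the project until I know.

The first week therefore goes to slow ramps, before we ascribe any asymmetry to catenin. With the trap stationary, I'll sweep at 90 nm/s and 0.06 pN/nm, keeping attachments that start at zero force. I'll run jumps on that same preparation within its two days, convert ruptures to detachment rates using measured loading rates, and overlay the methods for each direction. Bootstrapping the pilot data should tell me how many events I need. I'll book the remaining weeks for ramps, and substitute jumps only for variants where both methods agree.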